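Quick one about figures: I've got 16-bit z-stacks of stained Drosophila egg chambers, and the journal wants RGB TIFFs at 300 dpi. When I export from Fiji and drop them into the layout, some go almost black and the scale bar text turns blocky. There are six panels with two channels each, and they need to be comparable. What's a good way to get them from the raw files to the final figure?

Set identical display ranges in Fiji, convert to RGB only afterwards, and add the text in your layout program. The black panels are probably still 16-bit, with the signal occupying a small part of the range, and the text is blocky because it was burned in at the image's resolution.

1. Open the raw stacks with Bio-Formats and check the pixel size under Image > Properties. Work on copies.

2. Choose a single plane or make a maximum projection, using the same approach and a comparable depth for all six. Crop to the same size in microns.

3. For each channel, choose a minimum and maximum that keep background just visible and barely saturate the brightest sample. Enter those numbers in every panel using Set in Brightness/Contrast, and avoid Auto. Intensities are only comparable if staining and acquisition settings also matched.

4. Use green and magenta for the merge, and greyscale for single channels. Convert with Image > Type > RGB Color and save as TIFF, which fixes the appearance you see on screen.

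5. Save a second copy of one panel with a scale bar and no text, as a length reference.

6. Place the panels in Illustrator or Inkscape on a page of the journal's final width, scaling them all identically. Draw a vector bar over the reference, swap in the clean panel and add labels.

7. Export the whole figure at 300 dpi, or 600 if allowed for crisper text, as an RGB TIFF with LZW compression. From Inkscape, export a PNG and convert it. Reopen the file to check it.

The dpi only matters at printed size: a 50 mm panel needs about 590 pixels across. If yours has fewer, make it smaller or let the final export resample it once.

Record steps 2 to 4 with the macro recorder so that revisions are quick. If you'd rather stay in Fiji, the QuickFigures plugin handles matched panels and editable scale bars.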